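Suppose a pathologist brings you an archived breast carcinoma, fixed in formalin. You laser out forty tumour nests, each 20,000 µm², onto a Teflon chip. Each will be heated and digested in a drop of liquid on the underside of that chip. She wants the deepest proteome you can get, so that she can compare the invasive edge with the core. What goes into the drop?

Use 13 µL of 25 mM triethylammonium bicarbonate, with no detergent. You might expect a little dodecyl maltoside to help and only a lot to hurt. Here, expect the best count at zero and a decline from there. A hanging drop barely touches the Teflon, so there is probably little protein to rescue, and detergent weakens the surface tension holding it up. Not every laboratory sees the same thing. Before committing her samples, run five matched nests with detergent and five without, search the groups separately, and compare identifications.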